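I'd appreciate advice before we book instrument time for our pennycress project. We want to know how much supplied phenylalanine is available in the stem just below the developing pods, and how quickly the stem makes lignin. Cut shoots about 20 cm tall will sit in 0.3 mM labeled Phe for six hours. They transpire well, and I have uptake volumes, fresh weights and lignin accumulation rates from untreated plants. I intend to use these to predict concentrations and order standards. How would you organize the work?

Label fed through a cut stem can be distributed very unevenly, even where native Phe is uniform. In Arabidopsis, expect free labeled Phe above the lowest 2 cm to be around 20–30 times lower than within it. The likely reason is that the lignifying base takes Phe out of the passing xylem stream. That explanation is inferred, and pennycress may differ, so build the plan around a check.

1. Map the label first. Cut a few shoots under water, keep their leaves, and feed them in Murashige and Skoog medium. Divide the stems into consecutive 2 cm lengths, rinse them, and measure labeled and unlabeled Phe. Analyze pods, flowers and leaves individually, because the adjoining stem may not predict them.
2. Use uptake rate × time × feed concentration only as an upper limit. Extra Phe appears to accelerate lignification, so your untreated plants probably understate consumption. Treating the unexplained balance as free Phe could overstate the pool below the pods by two orders of magnitude.
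3. Anchor your standards to the measured base. If it holds 100 nmol/g, center the upper-stem curve near 5 and span about 0.2–100, then refine it with a real extract. Cover the native pool too.
4. If the map confirms a steep decline, measure lignin synthesis in the basal 2 cm, combining about ten pieces per replicate. An entire stem would average strongly and weakly labeled tissue.
5. Collect a time course and take the slope of labeled monomers released from lignin. Multiply it by total lignin divided by released monomers, both measured in your pennycress.
6. Record pool sizes and labeled/(labeled + unlabeled) at each time, because steady enrichment can conceal an expanding pool.
7. Repeat at another dose, including the segment map. If the rate or monomer proportions shift, report the flux as specific to the feeding conditions.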